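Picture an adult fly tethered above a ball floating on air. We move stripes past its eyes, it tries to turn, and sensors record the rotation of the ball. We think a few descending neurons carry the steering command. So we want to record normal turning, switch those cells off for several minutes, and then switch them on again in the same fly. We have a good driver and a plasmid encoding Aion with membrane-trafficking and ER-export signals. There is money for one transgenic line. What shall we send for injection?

Send a 5×UAS construct, such as pUAST-attB at attP2. I know the strongest vector feels safer, but those signals already deliver the channel to the surface efficiently. You need less expression, and too much can disturb behaviour before you activate anything. Your recording of normal turning would then come from an impaired fly, with less response left to suppress.

Leave out translational boosters such as Syn21 as a precaution. Don't count on Kv2.1 soma targeting either, because its benefit in mammals need not transfer. If you find money for a second line, put the stronger vector at the same landing site.

When the flies arrive, test the baseline first. Rear them in darkness with retinal, and compare their turning with parental and no-retinal controls. Remember that your stripes are light too, so use a dim display and shield the head from stray illumination. If turning is abnormal, exclude unintended activation and then lower expression. Go stronger only if turning is normal and silencing is inadequate. And please don't tell me that the line is fine because blue light does something. An impaired line can respond too.

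Next, find a gentle light dose. These channels close slowly, so open ones accumulate. The larval recipe is 460 nm at 0.08 mW/cm² for 30 seconds, with a reset at 595 nm and 7 mW/cm². Adult cuticle means you must recalibrate both.

Then check duration and reversal in separate flies. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, but measure the behaviour itself. Accept the line if turning starts normal, stays clearly reduced across your interval, and recovers after an immediate reset. Expect some turning to survive.

How general is the baseline problem? The evidence covers one larval circuit, and we don't know the cause. Your neurons may need more expression, and your controls will tell you.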